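Dear colleague,

A zebrafish muscle fibre can turn red within hours of wounding if its red fluorescent precursors have been killed. It looks like repair by surviving precursors, but the fibre has probably just absorbed protein from dying cells.

Similarly, when antibody-secreting cells are loaded into tiny capture particles, their antibody drifts into neighbouring particles, so silent cells look productive unless a soluble blocker intercepts it. Both signals get credited to the wrong cell.

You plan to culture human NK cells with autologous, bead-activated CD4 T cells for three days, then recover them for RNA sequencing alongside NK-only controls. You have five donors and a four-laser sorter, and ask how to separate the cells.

Your cells will also have time to exchange proteins, after which a stain can mislead about who made them. T cells are the source, and NK cells the recipients. Rejecting everything with T markers would lose NK cells, probably the helped ones, and blunt your expression differences. Because transfer accompanies the contact you are studying, I wouldn't try blocking it.

Expect about 6–40% of your NK cells to acquire CD3, and expect dim CD4 too. Label them with CFSE before mixing, controls included. Disperse pairs with EDTA and pipetting, then sort live, dye-positive singlets with NK markers, allowing for dye dilution. Inspect CD3 and CD4 last, keeping negative and dim cells and discarding those as bright as the well's T cells.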